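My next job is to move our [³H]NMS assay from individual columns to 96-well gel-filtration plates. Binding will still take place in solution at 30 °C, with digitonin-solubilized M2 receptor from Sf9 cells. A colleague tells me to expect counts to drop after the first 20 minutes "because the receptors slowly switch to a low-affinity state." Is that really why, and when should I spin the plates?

That explanation is possible, but it hasn't been shown. Early loss of a fragile fraction of receptors could also account for the drop, so my protocol will describe the behavior without assigning a cause.

What is established is that binding falls from its early peak to a nonzero level and stays there between 9 and 21 hours. Continuing inactivation of the entire population would keep dragging it down. Under either explanation, the plateau gives me a steady reading, and separating on plates changes nothing about the incubation beforehand.

Spinning when the counts first level off would overestimate final binding. Nor can I get the time from the off-rate. Dissociation follows a single exponential despite the overshoot, and counting five half-lives presumes a simple one-step reaction.

For the first plate run, I'll use about 10 nM NMS, close to Kd, with matched nonspecific wells, and confirm the timing at 20 minutes and 1, 3, 9, 15, and 21 hours. For routine work, I'll seal the reactions at 6 p.m. and spin at 9 a.m., giving them 15 hours.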